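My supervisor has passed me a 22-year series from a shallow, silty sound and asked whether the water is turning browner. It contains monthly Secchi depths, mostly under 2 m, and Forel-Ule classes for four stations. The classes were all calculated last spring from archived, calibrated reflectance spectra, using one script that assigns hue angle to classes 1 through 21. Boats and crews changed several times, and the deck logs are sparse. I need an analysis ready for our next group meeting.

My default is a seasonal Kendall test over all the years, although it would report a widening of the available scale as readily as real browning. With turbid water and thin logs, that deserves a moment's thought. Observers who carried only the Forel vials could not go beyond 11, and adding Ule's 12-21 later would push the series upward. For readings like those, I would look for years whose murky samples lacked high classes and set those years aside.

But nobody matched these samples to vials. One script classified every spectrum, and all 21 classes were available for the first month just as for the last. Whatever colour kit was aboard never entered the numbers, so I have no reason to shorten the record on that account.

I will keep all 22 years and test each station, comparing like months and allowing for ties and serial correlation. For the meeting I will bring tau, its p-value and plots of yearly median class, together with the Secchi series for context.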